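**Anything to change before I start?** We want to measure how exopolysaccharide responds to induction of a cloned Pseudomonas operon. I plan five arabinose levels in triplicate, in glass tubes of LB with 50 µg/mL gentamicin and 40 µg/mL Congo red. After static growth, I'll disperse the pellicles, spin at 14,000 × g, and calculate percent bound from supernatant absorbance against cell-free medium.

**Best answer**

Your last step treats everything removed from solution as one substance. Whenever a mixture is counted as pure, the named component is overestimated, most severely where it is scarcest. Biochemists meet this with a calf thymus histone powder traditionally called H3: other histones can make up most of its weight, and H3 gets credit for their effects.

Your pellets could likewise hold two kinds of red material, dye on polysaccharide and dye brought down by antibiotic. Uninduced cultures could then suggest a leaky promoter, and the response curve could flatten. Your blank won't dependably fix that, as it may lose a different amount from tubes with cells.

So change the medium. Gentamicin can precipitate Congo red, and this assay reads that as binding. Select during the overnights, then pellet, resuspend in antibiotic-free LB, and inoculate at OD600 0.05. Omit gentamicin at all five arabinose levels and from the controls. At harvest, compare colony counts with and without gentamicin, and shorten the incubation if induced cultures are losing the plasmid.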